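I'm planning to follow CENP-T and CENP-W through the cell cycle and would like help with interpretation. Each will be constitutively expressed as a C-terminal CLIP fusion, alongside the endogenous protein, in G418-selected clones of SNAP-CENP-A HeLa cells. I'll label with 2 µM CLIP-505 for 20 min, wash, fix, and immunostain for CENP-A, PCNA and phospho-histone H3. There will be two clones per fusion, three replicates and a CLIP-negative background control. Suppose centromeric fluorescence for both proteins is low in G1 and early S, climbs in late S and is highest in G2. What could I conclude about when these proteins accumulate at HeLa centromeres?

With no quench, I am labelling the whole accessible tagged pool, so the signal reports how much is at centromeres at each stage, regardless of when it was made.

I first wonder whether constitutive expression disturbs the cycle. Excess or poorly functioning kinetochore proteins can impair division, but these clones have grown through selection and retain the endogenous proteins. More importantly, PCNA and phospho-histone H3 stage each cell individually, so a somewhat longer phase would change the number of cells in a category without moving the rise. To mislead me, the fusions would need to shift recruitment itself, similarly for both proteins in both clones. That seems unlikely, and constitutive expression also makes a promoter-driven burst a poor explanation.

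Then I consider centromere duplication. Unresolved sisters can make one spot roughly twice as bright without any increase per chromatid. That is still real accumulation, but I would need a rise beyond twofold, or measurements on resolved sisters, to claim greater occupancy per copy. I would use CENP-A to locate the spots, remembering that its total stays roughly constant through replication.

I would conclude that tagged CENP-T and CENP-W accumulate at HeLa centromeres mainly in late S and G2, before mitosis, peaking in G2 among the stages measured. This probably reflects the endogenous proteins and contrasts with CENP-A loading in early G1. Whether the added molecules are newly synthesised, or exchange also occurs while levels are low, would require a quench-chase-pulse experiment.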